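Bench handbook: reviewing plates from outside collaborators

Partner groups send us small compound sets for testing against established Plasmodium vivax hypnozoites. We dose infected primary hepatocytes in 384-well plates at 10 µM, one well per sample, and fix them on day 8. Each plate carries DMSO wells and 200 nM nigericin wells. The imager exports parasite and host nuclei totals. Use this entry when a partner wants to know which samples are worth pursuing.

1. Compare each well's nuclei with DMSO first. Parasites disappear through clearance, which seems to need healthy cells, so host condition determines whether the count is interpretable.
2. Compute inhibition as 100 × (DMSO − sample)/(DMSO − nigericin), which puts plates on a common scale. Advance nontoxic samples above about 75%.
3. Report every sample with roughly 20% or greater nuclei loss as unresolved, even at zero inhibition. Toxic doses often leave damaged hypnozoites visible, so an inhibition cutoff alone can reject a selective compound.
4. Rerun all unresolved samples, starting with 1 and 0.1 µM if wells are scarce. Dilution may spare the host enough to reveal activity. Warn partners that most will be nonselective and that the recovery rate is unknown.
5. Confirm candidates in duplicate over twelve threefold dilutions from 50 µM. Count nuclei again, because single wells often miss toxicity.
6. Call a sample selective only if it reproducibly inhibits without nuclei loss, since even 15–20% host loss can accompany nonspecific parasite reductions.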